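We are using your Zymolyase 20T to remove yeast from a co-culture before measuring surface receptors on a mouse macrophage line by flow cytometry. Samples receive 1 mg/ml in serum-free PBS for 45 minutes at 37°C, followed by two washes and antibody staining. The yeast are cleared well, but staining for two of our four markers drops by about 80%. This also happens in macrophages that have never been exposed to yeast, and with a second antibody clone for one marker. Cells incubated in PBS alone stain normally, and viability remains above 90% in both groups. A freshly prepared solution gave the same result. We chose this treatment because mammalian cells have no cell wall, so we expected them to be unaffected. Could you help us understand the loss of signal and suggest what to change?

The likeliest cause is protease activity in the Zymolyase. It is a partially purified preparation containing proteases as well as beta-1,3-glucanase, so it can clip exposed receptors without killing the cells. That fits your controls and the loss of only some markers.

The best fix is usually to omit the enzyme and exclude yeast during analysis. Wash off free yeast, stain on ice with Fc block, and gate macrophages by scatter and CD45. Calcofluor white or prelabelled yeast can help identify macrophages with yeast attached. If you need physical removal, try CD11b or CD45 magnetic selection, checking that it doesn't interfere with your panel.

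To confirm the cause, treat yeast-free macrophages with PBS, enzyme, heat-inactivated enzyme, and enzyme plus a broad protease inhibitor cocktail. Rescue by inhibitors points to proteolysis. If heated enzyme still lowers staining, consider receptor internalisation or shedding triggered by microbial contaminants in the preparation.

If digestion is essential, try 0.1 to 0.25 mg/ml for 10 to 20 minutes with inhibitors, or the more purified 100T grade at matched activity, although it also contains protease. Recheck yeast clearance, because the protease helps open the wall.

Validate all four markers against untreated cells, since the other two may have smaller losses, and repeat any measurements of the affected markers made with this treatment.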